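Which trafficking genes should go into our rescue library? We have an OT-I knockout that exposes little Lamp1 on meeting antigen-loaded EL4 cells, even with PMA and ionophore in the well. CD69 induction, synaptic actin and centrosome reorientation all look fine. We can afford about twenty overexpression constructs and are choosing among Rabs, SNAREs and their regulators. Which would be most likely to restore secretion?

Hold the order until you have tested target contact, or all twenty constructs could address the wrong step. PMA and ionophore get around the TCR, but the secretion added by a target still requires integrins. Losing talin, which couples integrins to actin, can produce your entire phenotype.

Run both genotypes for 90 minutes unstimulated, with drugs, with EL4 cells, and with both. Include anti-LFA-1 at 10 µg/mL and its isotype. Then calculate:

Target-dependent Lamp1 = Lamp1 with drugs and targets − Lamp1 with drugs alone.

Also label the two cell types differently and count double-positive flow events over all T cell events, since synapse images show only successful encounters.

If the target-dependent term is selectively lost or conjugates are scarce, test ICAM-1 adhesion and pulling on DNA tension probes, and direct your library towards integrin function. If contact is intact and drugs-only secretion falls, trafficking genes are a reasonable purchase.

Not every lab sees the same contact dependence, so check it in your wild-type cells, and make sure their drugs-only signal is clearly above background.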